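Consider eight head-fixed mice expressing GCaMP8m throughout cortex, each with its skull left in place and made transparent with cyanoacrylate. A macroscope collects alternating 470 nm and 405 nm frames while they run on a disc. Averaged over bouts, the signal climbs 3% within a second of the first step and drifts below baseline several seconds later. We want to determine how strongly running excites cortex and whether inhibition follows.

Start with what reaches the camera. Neglecting background, F = Q × T, where Q is the fluorescence expected without absorption and T is the fraction surviving blood on the inward and outward paths. Write T = exp(−A), with A the effective absorption. For small changes around baseline F0,

ΔF/F = (F − F0)/F0 ≈ c − ΔA,

where c is the fractional change due to calcium.

A brief loss of blood makes ΔA negative, and a later gain makes it positive. A fast rise and slow decline can therefore appear with c = 0, at sizes up to a few percent. Constriction of overlying vessels is a plausible but unconfirmed source of the rise.

Subtracting the violet trace, scaled by b, leaves approximately c + r, where

r = −ΔA + bΔA₄₀₅.

This residual vanishes only if the absorption changes stay proportional and b matches their ratio. The wavelengths differ in absorption and depth, so neither is guaranteed. A flat violet trace simply leaves r = −ΔA.

We have one measurement and two unknowns. GFP supplies the missing measurement, because its c is zero:

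c ≈ corrected GCaMP − corrected GFP.

The procedure follows from making r alike in both groups.

1. Reduce the artifact where possible by replacing skull with glass, which largely removes the fast component but leaves the slow one.
2. Image GFP-only mice matched in preparation, expression pattern, optics, behavior and any drugs.
3. Process both groups identically, and align onsets by region at similar speeds.
4. Inspect early and late GFP residuals. Evidence against 405 nm correction is limited, and flat traces would justify it here. Validate any GFP-fitted correction on held-out mice.
5. Take the difference, bootstrapping mice and then onsets. Unequal brightness and background make it approximate, so require a clear departure from control.
6. Favor movement-matched contrasts, which share much of r, and confirm with somatic two-photon imaging or electrophysiology.

Running probably contributes real excitation, but these data alone establish neither its size nor later inhibition.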